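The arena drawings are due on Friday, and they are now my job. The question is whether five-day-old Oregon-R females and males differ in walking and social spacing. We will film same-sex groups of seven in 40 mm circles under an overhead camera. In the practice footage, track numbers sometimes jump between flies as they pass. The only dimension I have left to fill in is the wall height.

I am tempted by 2.5 mm to reduce those jumps, but I have no grounds for calling it harmless. Low ceilings distort walking more in females, so I could build a sex difference into the apparatus. Do I even need identities? I need one group mean per video, and that mostly survives swaps. I will specify 3 mm inside for both sexes and correct a handful of videos to confirm that the means agree. I will also separate the rim from the centre, because an overall average could bury central effects.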